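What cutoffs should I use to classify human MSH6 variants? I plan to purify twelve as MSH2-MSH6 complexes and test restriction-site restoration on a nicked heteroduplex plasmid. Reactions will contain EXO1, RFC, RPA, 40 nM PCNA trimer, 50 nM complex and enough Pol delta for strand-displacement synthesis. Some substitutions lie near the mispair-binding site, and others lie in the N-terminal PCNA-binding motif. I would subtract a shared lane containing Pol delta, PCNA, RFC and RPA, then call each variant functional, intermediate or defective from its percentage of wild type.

**Best answer**

Subtracting one polymerase-only lane is the usual approach, but it assumes that adding MSH2-MSH6 leaves the background unchanged. With budding yeast proteins, that assumption fails. Pol delta restores the site by strand displacement, a slight excess of Msh2-Msh6 over PCNA nearly abolishes that product, and nuclease brings product back. Subtracting the core then understates the nuclease-dependent signal.

Whether your human proteins follow suit is something to establish before choosing cutoffs. It matters especially for your panel, since strong suppression in yeast requires Msh6 to bind PCNA but not to bind mispairs. A variant in the PCNA-binding motif might retain displacement product and look healthy, while a partly active variant that still suppresses might be scored as dead.

1. Without EXO1, run the core alone, the core with 50 nM wild-type complex, and that same mixture with PCNA raised to about 300 nM. If product is made, lost and regained, you have suppression.

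2. Return to 40 nM PCNA and run every variant, as well as wild type, with and without EXO1. Include the core alone and the core with EXO1.

3. Quantify total cut DNA and mature product separately. A flap retards one fragment while its partner migrates normally, so inspect both.

4. If there is suppression, a sensible initial score is 100 × (variant with EXO1 − variant without EXO1) / (wild type with EXO1 − wild type without EXO1), using mature product. Keep the unsubtracted values beside it.

5. Include a complex that cannot bind mispairs, the human counterpart of yeast Msh2-Msh6-F337A. A nuclease can generate normal-looking product without Msh2-Msh6, as yeast Rad27 does, so yield and mobility alone cannot demonstrate recognition.

Give each variant its own EXO1-free lane, and set the cutoffs only after wild type and the recognition-defective control separate clearly on that score.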